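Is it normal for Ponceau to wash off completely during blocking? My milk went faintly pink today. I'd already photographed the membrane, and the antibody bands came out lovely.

Yes, that's completely normal. Ponceau binds protein weakly and reversibly, so it comes off during blocking and tints the milk pink while your protein stays on the membrane. With a photograph taken and good bands, you have everything you need.

If you'd rather keep the milk white next time, rinse in TBST for a few minutes after photographing. Keep staining before you block, as you did, because Ponceau also stains milk proteins and gives a poor loading record afterwards.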